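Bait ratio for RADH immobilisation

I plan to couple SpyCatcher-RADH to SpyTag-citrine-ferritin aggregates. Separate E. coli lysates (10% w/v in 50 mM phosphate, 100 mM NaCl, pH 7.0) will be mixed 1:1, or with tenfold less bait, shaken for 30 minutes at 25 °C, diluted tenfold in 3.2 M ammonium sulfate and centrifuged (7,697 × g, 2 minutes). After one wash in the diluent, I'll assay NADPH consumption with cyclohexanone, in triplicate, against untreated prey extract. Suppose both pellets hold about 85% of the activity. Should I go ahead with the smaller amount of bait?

Pellet activity measures coupling only if uncoupled enzyme stays in the supernatant. Here, a tenfold dilution into 3.2 M ammonium sulfate gives about 2.9 M, roughly 70% saturation, which precipitates most soluble proteins. Free SpyCatcher-RADH, a sizeable oligomer, is likely to be among them. Washing in the same solution keeps it precipitated, and dilution into the assay then redissolves it, usually with its activity intact.

For the comparison to work, most free enzyme would have to escape this pellet. The short spin and dilution might leave some behind, but there is still roughly 1 mg/mL of lysate protein, along with aggregates to help carry precipitate down. Salting out could readily account for the whole 85%. Equal recovery despite a tenfold change in bait is just what it would produce. Bait could truly be in excess at both ratios, but these pellets cannot show that, and untreated prey extract only defines the input activity.

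The smaller amount should therefore not be adopted on this result. The comparison should be repeated with dilution and washing in the phosphate and NaCl buffer, including a prey-only tube treated identically and assaying both pellets and supernatants. If the aggregates sediment poorly there, a harder spin is preferable to adding salt. SDS-PAGE of boiled samples will show the covalent conjugate and any remaining free prey. Tenfold less bait is justified if it retains comparable activity through those low-salt washes while the prey-only pellet holds little.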